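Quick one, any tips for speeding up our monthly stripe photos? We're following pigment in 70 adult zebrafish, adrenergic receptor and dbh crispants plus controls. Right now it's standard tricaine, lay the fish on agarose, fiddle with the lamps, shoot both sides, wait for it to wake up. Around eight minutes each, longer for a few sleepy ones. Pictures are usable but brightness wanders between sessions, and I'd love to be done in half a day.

Overlap the fish, with one going under while you photograph another and earlier ones recover in numbered cups. At three minutes each, you'll finish in three and a half hours.

1. Fix the camera and diffused lamps in place, block room light, and lock exposure and white balance.
2. Shoot RAW with a gray card in frame to correct remaining drift.
3. Cut a fish-shaped groove in the agarose for quick positioning.
4. Use fresh, buffered tricaine and dose only one fish ahead, keeping exposures short and equal.
5. Standardize holding background and waiting time, since melanosome movement changes stripe darkness.

Give the dbh crispants 80 mg/L and allow for slower induction, since the standard 160 mg/L often kills adult dbh nulls. Mosaic crispants may be less sensitive, so note whether the sleepy fish share a genotype. Lift fish out as soon as they stop responding, and if the half dose keeps them still, use it for all groups so the photos stay comparable.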